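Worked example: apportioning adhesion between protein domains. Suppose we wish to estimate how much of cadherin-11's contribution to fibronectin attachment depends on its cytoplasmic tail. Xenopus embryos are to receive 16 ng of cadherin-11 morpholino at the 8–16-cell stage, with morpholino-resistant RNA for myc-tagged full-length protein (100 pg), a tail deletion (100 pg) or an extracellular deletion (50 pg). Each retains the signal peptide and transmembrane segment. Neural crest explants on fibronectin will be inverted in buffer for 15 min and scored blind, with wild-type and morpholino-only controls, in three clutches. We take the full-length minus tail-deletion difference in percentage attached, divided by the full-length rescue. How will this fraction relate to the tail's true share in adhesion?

Let's write the attached percentages as F for full-length, T for tail deletion and M for morpholino alone. Our fraction is (F − T)/(F − M). It is zero if the tail is dispensable and one if rescue needs it entirely. The extracellular deletion doesn't enter, so its lower dose doesn't matter here.

Could we be measuring failed delivery instead? The tail helps cadherins leave the endoplasmic reticulum, so losing it could inflate our fraction. But we've kept the signal peptide and membrane anchor, and tailless cadherins generally do reach the surface. They also lose signals for internalisation. To make a dispensable tail look essential, we'd need to lose most of the surface protein, which is unlikely. Myc staining at the cell outline would be a useful check.

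Next, we're counting explants that pass a threshold. If full-length rescue pushes attachment to nearly 100%, a weakened construct could pass too, and we'd understate the loss of strength. That matters mainly if both constructs sit near the ceiling. If T sits near M, the conclusion is unaffected, and our stated target is attachment anyway.

So, given a clear full-length rescue, we can take the fraction as a reasonable estimate of how much cadherin-11-mediated attachment depends on the tail in this assay. A value near one means essentially all of it does. We shouldn't convert that into a share of adhesive force, or expect the domains' fractions to sum to one, since two domains can both be essential.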